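**When does a normal response mean that nothing has changed?**

Bacteria sense their surroundings with enzymes called sensor kinases. A mutation can remove much of a kinase's activity while a reporter gene downstream behaves as usual, because the little that is left is enough.

Immune cells show protein fragments to T cells on a molecule called MHC-I. Chloroquine can reduce surface MHC-I without lowering the response to added fragments, probably because these are so plentiful. Both tests have so much capacity to spare that real interference goes unrecorded.

**Exercise**

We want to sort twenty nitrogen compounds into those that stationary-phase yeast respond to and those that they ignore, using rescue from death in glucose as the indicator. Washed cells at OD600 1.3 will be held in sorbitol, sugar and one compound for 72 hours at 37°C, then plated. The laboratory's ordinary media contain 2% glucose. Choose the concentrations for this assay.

**Solution**

Death is our downstream response, a protective compound is the interference, and glucose, like the added fragments, sets how hard the system is pushed. Borrowing the concentration from growth media could leave death complete despite a compound's action, putting it wrongly among those ignored. Unlike a kinase, the death process can't be purified and measured, so we adjust the push.

The amounts have to be known from yeast itself. About 10 mM glucose kills as thoroughly as 2% (110 mM), but is far easier to counteract. Concentrated proline gives three logs or more of protection only at the low dose. Why remains unproven.

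Test 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose, and take the first dose on the killing plateau, checking that colonies are still countable. Try compounds at 1, 10 and 110 mM against both that dose and 110 mM glucose, with glucose-free controls. Confirm that sugar remains in the low-dose tubes, and record rescue found only there as dose-dependent protection.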